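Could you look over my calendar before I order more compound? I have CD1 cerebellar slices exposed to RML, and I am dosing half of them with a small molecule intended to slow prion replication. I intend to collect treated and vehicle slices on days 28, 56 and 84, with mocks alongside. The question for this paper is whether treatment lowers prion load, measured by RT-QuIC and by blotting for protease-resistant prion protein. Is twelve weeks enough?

Yes, twelve weeks suits your question.

I would ask for a much longer run if you were trying to show that the compound saves neurons. Wild-type slices exposed to RML can degenerate about as slowly as the living animal, with detectable loss arriving some two months after prion load levels off. That kind of comparison belongs on days 140–168, because earlier controls may have no damage to prevent.

Your outcome, however, is prion load itself. You can expect it to rise roughly tenfold every week and a half or so and to flatten at around week 11. Your harvests therefore cover both the rise and the likely plateau.

Keep all three dates. Confirm that seeding activity climbs in the infected vehicle group and that mocks stay negative. Then compare log10 seeding activity between treatments at each harvest, using the blots as a cross-check. Run your usual viability check so that toxicity is not mistaken for inhibition. Order enough compound for twelve weeks plus overage, and report the outcome as an effect on accumulation.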